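An enzymologist naturally assumes that the initial rate reveals how much enzyme has refolded. However, a chaperone that repeatedly rebinds nearly folded subunits slows their assembly into active enzyme. Early readings then miss activity that emerges later in the trace.

A cell biologist may similarly judge marrow progenitors by their dendritic cell output at one week. Granulocyte-monocyte progenitors look barren then, although they peak after week two, probably owing to extra developmental steps. Each investigator mistakes a delay for an inability.

**Exercise.**

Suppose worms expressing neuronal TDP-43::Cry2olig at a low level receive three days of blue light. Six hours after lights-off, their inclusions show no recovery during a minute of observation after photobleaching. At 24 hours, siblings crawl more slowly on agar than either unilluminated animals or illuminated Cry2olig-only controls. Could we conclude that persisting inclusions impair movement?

**Solution.** Persistence is inferred from one early look, which cannot separate gradual change from none. The six-hour image corresponds to the initial rate or one-week harvest, and clearance is the capacity being underestimated. We might blame structures that are no longer there.

Such inclusions can be immobile at six hours and dissolve by about twelve, with signal eventually becoming mainly nuclear. Since laboratories disagree, verify this by counting inclusions in separate cohorts at 0, 1, 6, 12, 16 and 24 hours. Treat the next-day test as a recovery experiment, whose deficit may reflect earlier damage. To test inclusion-bearing worms before the lifetime is known, begin at lights-off, finish within six hours, and image siblings alongside.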